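Seven to ten minutes in methacrolein is about right for anchoring cultured cells to the swelling gel used in expansion microscopy. Leave them for hours and dense structures such as centrioles expand much less than the gel, probably from overfixation. Too short a treatment also leaves them small.

I would like you to set that beside DNA origami. These folded particles survive serum best when their long strand is made with about a fifth sulfur-modified nucleotides. At a half, they misfold and degrade, possibly because pairing weakens. In both crafts, the best result comes well short of the strongest treatment.

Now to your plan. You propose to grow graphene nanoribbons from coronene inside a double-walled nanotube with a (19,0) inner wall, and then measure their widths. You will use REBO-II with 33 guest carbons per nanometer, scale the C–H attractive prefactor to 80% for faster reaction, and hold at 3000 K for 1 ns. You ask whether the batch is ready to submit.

You too have chosen a treatment's strength without trying anything milder. Your prefactor cut is the anchoring time or sulfur share, and it is harsher than it looks, taking the bond from 4.53 to about 3.2 eV. In a single (18,0) tube, so weak a bond would probably strip the hydrogen needed to cap ribbon edges, favouring cages and inner tubes. I suspect that your host will behave similarly, leaving you no widths to measure.

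Please run a pilot first, because the known window is only about 3.7–4.0 eV. Put the prefactor back and increase the attractive exponent from 1.4344 to 1.54 Å⁻¹, which gives 3.8 eV. As your tube differs, cover 1.50–1.57 in steps of 0.01, letting freed hydrogen reattach. Submit the batch once a setting gives flat, hexagon-rich carbon with something near 0.3 bound hydrogens per guest carbon.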